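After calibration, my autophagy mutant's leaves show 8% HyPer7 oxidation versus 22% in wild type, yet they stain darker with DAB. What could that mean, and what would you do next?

Both results could be right. My best bet is that the mutant accumulates peroxide somewhere your sensor isn't. Autophagy mutants retain damaged peroxisomes with inactive catalase, while increased antioxidant capacity could keep a cytosolic sensor reduced. HyPer7 reports the local balance of oxidation and reduction, whereas DAB accumulates across the leaf for hours.

Next likeliest is that darker DAB reflects more peroxidase activity or better uptake, since these mutants accumulate salicylic acid and senesce early. The third possibility is a calibration artefact, because sensor silencing or extra autofluorescence under 405 nm excitation can lower the apparent oxidation. So can a falsely high minimum, since DTT sometimes oxidises HyPer7 in leaves with altered redox balance, probably through reductive stress.

Check calibration first, since you already have most of the data. Compare brightness, raw 488/405 ratios and endpoints between genotypes, and subtract background measured in sensor-free plants of each. A gap that appears only after calibration implicates the endpoints. If the mutant's range is compressed, recalibrate by infiltrating 10 to 20 mM DTT or 10 mM peroxide, confirming that more reagent changes nothing and that DTT lowers the ratio relative to mock. If it doesn't, use wild-type endpoints for both genotypes and say so, provided their maxima are similar. Otherwise, report ratios relative to wild-type mock, or validate a minimum from ascorbate peroxidase targeted to the sensor's compartment, without DTT. If expression is weak, use brighter siblings from a cross carrying the same insertion.

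Then run both assays on opposite halves of matched leaves from about six plants per genotype, at three to four weeks old, before any yellowing. Image mesophyll as well as epidermis. Infiltrate DAB at 1 mg/ml, stain everything together for four to eight hours, and include a 10 mM ascorbate control. Measure guaiacol peroxidase activity in extracts too. If it is higher in the mutant, darker DAB alone cannot establish that there is more peroxide.

To test reducing capacity, give a brief pulse of 0.1 to 1 mM peroxide and follow washout. Faster recovery in the mutant would support stronger scavenging or sensor reduction. To locate the peroxide, infiltrate catalase with DAB buffered near neutral pH. Losing the extra stain points to the apoplast, while persistent staining makes peroxisomal and chloroplast HyPer7 worth trying.

If the difference appears only in older plants, cross to sid2 to test whether it depends on salicylic acid.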